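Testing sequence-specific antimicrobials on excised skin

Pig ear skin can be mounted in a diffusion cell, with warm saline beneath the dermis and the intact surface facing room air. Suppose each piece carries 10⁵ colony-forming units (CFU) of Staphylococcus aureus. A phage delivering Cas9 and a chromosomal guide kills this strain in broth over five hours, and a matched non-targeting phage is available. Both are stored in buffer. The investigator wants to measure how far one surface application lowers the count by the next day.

Apply the phage in a hydrogel that keeps the surface moist for hours. The saline below does little to wet the outer face of intact skin, where a small drop of buffer can evaporate in about 15 minutes. That may allow adsorption and DNA injection, but the bacterium must then make Cas9 and its guide RNA. Drying probably suppresses this expression, so a sound construct can appear inactive even at hundreds of particles per cell.

Select a sterile, water-based gel free of antimicrobial additives, and verify that it neither inactivates the phage nor kills the strain. The dose per piece is the multiplicity of infection (MOI) times the CFU at treatment. An MOI of 500 here requires 5 × 10⁷ particles. Dividing by a stock volume of 10 µL gives a required titer of 5 × 10⁹ per mL.

Shortly before dosing, fold that volume into about 40 µL of gel. Prepare non-targeting and phage-free gels in the same way, since moisture alone can alter growth. Additional pieces given each phage in buffer will show whether the vehicle matters. Deliver the gel with a positive-displacement pipette, coat the entire inoculated area, and leave it wet.

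Use spare pieces first to see whether the layer stays moist through the five hours needed in broth. If it does not, add more gel or a non-absorbent cover in all groups, and recover bacteria from the cover as well as the skin at harvest.

Killing equals mean log₁₀ CFU with non-targeting phage minus mean log₁₀ CFU with targeting phage in the same vehicle. If it is near zero, examine hydration before changing dose or guide.

Support for this approach comes from limited mouse work, so use the buffer groups to check it on excised skin. Better retention or contact may also account for a gel's benefit.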